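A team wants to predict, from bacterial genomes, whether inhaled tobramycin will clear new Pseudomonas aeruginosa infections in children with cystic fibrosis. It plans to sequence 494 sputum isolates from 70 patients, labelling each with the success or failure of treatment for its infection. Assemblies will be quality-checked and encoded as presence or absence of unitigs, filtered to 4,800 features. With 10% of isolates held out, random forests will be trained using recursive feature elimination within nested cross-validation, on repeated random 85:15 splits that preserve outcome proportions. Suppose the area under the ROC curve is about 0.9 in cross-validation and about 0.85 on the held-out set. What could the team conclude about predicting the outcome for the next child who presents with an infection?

I start with what the score rewards, which is assigning the right label to an isolate the model hasn't seen. There are 494 isolates but only 70 patients, about seven each. Isolates from one infection are usually near-identical clones, and they all carry the same outcome. With random splitting by isolate, almost every test isolate will have close relatives from the same child in the training set.

Unitigs are excellent strain fingerprints, and 4,800 of them give a random forest ample means to distinguish 70 children's infections. It can therefore score well by recognising the infection and recalling its label. The held-out 10% has the same problem, and neither nesting the feature selection nor preserving outcome proportions separates the relatives.

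What would I see if the genome said nothing about tobramycin clearance? For a child with seven isolates, the chance that a held-out isolate has no sibling in training is tiny. Recognition alone could plausibly deliver an AUC of 0.85 to 0.9, or higher, with the two evaluations agreeing just as described. The leak is large enough to explain the entire result, although real bacterial predictors could also be present.

So I would conclude that these figures do not establish any ability to predict the next child's outcome. I'd expect performance on new patients to be substantially lower, possibly near 0.5. The team should keep all isolates and episodes from each child together in every split, including the held-out set, and do any outcome-based filtering within the training folds. They should also group children who share a strain and score one prediction per infection. Shuffling outcomes between patients and rerunning the original pipeline would show how much AUC recognition alone supplies. The patient-grouped AUC is the relevant estimate, though with 70 children it will be imprecise and will need confirmation in an independent cohort.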